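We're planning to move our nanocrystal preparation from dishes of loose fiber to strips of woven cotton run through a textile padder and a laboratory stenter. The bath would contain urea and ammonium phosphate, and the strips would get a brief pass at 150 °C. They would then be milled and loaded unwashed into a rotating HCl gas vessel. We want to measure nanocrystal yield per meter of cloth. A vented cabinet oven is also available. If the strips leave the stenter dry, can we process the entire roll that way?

Make 72 hours at 105 °C in the cabinet oven your default, and try the stenter schedule on a small piece before trusting it with the roll.

Cotton treated with urea, phosphoric acid and monosodium phosphate blackens almost instantly if it reaches HCl gas unwashed after a shortened cure. The damage occurs at room temperature and is irreversible, whereas the three-day cure avoids it. Your ammonium phosphate bath is a different formulation, but it may carry the same risk, and a brief pass at 150 °C cannot be assumed to remove it. Dry cloth is no reassurance, since it can still hold solid white urea.

I would proceed as follows.

1. For the dependable route, use the formulation in which the long cure is known to work. Apply phosphoric acid, monosodium phosphate and urea in water so that the cloth carries 0.5, 0.5 and 4.7 mol, respectively, per mole of anhydroglucose units.
2. Hold the strips at 105 °C for all 72 hours with the exhaust running. Leave them there when they feel dry and when their surfaces brown slightly. That tint is expected and grows only a little stronger in the acid.
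3. Mill the cloth and let it draw moisture from the air. About 6.5 wt% across the whole mixture is suitable.
4. Expose it, still unwashed, to 1.1 bar HCl for four hours at room temperature.
5. To assess your faster route, pad one small piece in your ammonium phosphate bath and cut it in two. Send one half through the stenter and give the other the long cure. Mill both, condition them at the same humidity, and apply identical HCl treatment without washing. If the stenter half alone turns black, that pass does not cure the cloth sufficiently.

Start the material you need now in the cabinet oven, and give the stenter only the test piece.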